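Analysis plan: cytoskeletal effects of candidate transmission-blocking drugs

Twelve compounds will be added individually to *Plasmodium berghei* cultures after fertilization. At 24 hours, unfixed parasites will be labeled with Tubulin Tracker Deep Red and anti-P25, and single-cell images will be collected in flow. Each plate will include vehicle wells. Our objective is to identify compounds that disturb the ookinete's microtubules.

Assay samples will receive lysophosphatidylcholine (250 µg/mL, 2 minutes) and a wash before labeling. Unlike 4-hour zygotes, intact ookinetes largely exclude the probe, so direct staining could make even vehicle controls appear depleted. Because permeabilization succeeds in only some cells, we will gate independently of tubulin, report the percentage labeled and compare patterns among labeled cells. Hits will require confirmation by fixed-cell immunofluorescence. The approach has limited support and mixed results elsewhere, so the operator must first check vehicle cultures with and without lipid for a gain in peripheral staining.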